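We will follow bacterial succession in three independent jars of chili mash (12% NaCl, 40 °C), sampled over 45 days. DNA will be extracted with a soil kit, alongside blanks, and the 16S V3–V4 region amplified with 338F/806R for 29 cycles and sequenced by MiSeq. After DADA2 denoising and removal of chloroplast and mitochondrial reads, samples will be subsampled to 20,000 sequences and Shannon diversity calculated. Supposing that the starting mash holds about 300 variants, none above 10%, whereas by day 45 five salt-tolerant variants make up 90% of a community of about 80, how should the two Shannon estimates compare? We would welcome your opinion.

The comparison depends on whether measurement errors affect the two ends of the fermentation unequally. Subsampling is one candidate, since it should lose more from the richer starting community. At 20,000 reads, however, a variant at 0.05% is expected ten times, and much rarer variants contribute little to Shannon diversity. The approximate downward bias is the number of variants divided by twice the read count, roughly 0.008 initially and 0.002 at day 45. These errors do not cancel, but both are negligible.

The samples also differ in plant DNA content. These primers amplify chloroplast and mitochondrial sequences, which may dominate fresh mash. Removing them before subsampling equalises bacterial depth, although early libraries may need extra sequencing to retain 20,000 reads. Even 2,000 bacterial reads would give a sampling bias of only about 0.1. Reagent contaminants could also inflate diversity more in the sparse starting community, but the blanks should reveal any contribution large enough to matter.

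The expected difference is much larger than these errors. Using natural logarithms, five equal variants totalling 90%, with 75 others sharing the remainder evenly, give about 2.2, the maximum for day 45. The starting community must exceed 2.3 because no variant is above 10%, and could reach 5.7 if perfectly even.

Shannon diversity should therefore be clearly higher at the start, roughly 4 to 5 for a plausible abundance distribution, against about 2 at day 45. The decline would reflect real losses of evenness and richness, and 20,000 sequences are ample to show it.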